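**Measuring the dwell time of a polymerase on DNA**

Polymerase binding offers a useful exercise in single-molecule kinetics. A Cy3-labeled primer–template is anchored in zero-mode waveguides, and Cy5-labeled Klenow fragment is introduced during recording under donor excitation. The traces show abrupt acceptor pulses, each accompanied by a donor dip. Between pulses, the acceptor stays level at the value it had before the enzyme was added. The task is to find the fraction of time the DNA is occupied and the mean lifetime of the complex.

The choice of analysis depends on the acceptor baseline. When labeled protein sticks to a waveguide, it adds a wandering acceptor signal while the donor stays unchanged. FRET efficiency then reports binding that never happened, and classification must explicitly require a donor drop. In these recordings, the baseline stays at its enzyme-free value and every pulse has a matching dip. Sticking is contributing no appreciable signal, so the usual efficiency threshold is appropriate.

First, subtract the background from each channel and remove donor bleed-through from the acceptor channel. Keep wells with a single donor. Exclude intervals in which the donor blinks, and end each trace where it bleaches.

Second, calculate **E = A/(A + D)** for every retained frame, using the corrected acceptor intensity A and donor intensity D. A histogram should show an unbound population near zero and a bound population at higher efficiency. Aluminum quenches Cy5, so a bound peak of only 0.5–0.6 is no cause for concern.

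Third, place the cutoff halfway between the two peaks, and assign frames above it to the bound state. Divide the number of bound frames by the number retained to obtain occupancy.

Fourth, convert each uninterrupted bound run to a duration by multiplying its length by the frame interval. Runs cut short by the start or end of observation give only lower bounds. When events are much longer than a frame and much shorter than the bleaching time, the average of the complete runs estimates the lifetime.

Finish by viewing the assignments alongside the raw intensities, where each boundary should coincide with opposite steps in the two colors. For simple binding, a concentration series should give proportionally faster association with an unchanged lifetime. Inspect the acceptor baseline again whenever the concentration or surface preparation changes, since its flatness is what justifies this analysis.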